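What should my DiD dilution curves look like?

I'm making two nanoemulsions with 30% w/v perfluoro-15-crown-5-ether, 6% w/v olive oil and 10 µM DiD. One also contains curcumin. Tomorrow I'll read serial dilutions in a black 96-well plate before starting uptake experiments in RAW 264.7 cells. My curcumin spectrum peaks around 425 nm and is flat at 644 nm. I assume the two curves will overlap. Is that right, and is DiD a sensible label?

Expect the curcumin curve to run below the control. Your spectrum shows that curcumin won't absorb DiD's light, but says nothing about what happens when both are concentrated in a droplet's thin oil layer. DiD loses signal there, for reasons not yet established. Its near twin DiR stays essentially as bright with curcumin as without, so I'd start with that. Few formulations have been examined, so measure how large the loss is in yours.

1. Make a DiR pair alongside your DiD pair, with the same oil, cosolvent and processing throughout.

2. Resuspend, and plate triplicates undiluted and at 1:2, 1:4, 1:8 and 1:16 in water.

3. Lock the gain for each pair. Read DiD at 644/665 nm and DiR at 750/780 nm.

4. Work out R = (curcumin emulsion − blank)/(control − blank) for each dilution. Two straight curves can still have different slopes.

5. Pick the dye giving R of 1 within batch-to-batch spread, or calibrate the formulations individually.

Otherwise, your macrophages may seem to take up less emulsion simply because it is dimmer. Recheck whenever the recipe changes.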